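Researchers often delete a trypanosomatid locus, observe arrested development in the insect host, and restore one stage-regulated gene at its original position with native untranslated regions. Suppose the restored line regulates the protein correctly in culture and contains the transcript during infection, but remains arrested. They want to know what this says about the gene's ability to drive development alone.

Only RNA was measured inside the insect. At steady state, protein equals transcript abundance multiplied by translation rate per transcript, divided by the protein's loss rate constant. Both rates may change with environment, so normal protein in culture and transcript in insects are compatible with undetectable protein in insects.

It follows that you must stain insect-derived cells, comparing morphologically matched stages against an intact whole-locus add-back that rescues. Proper expression without rescue shows insufficiency in that background. Absent protein leaves the question open, and if cells never reach the expressing stage, it could be cause or consequence.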